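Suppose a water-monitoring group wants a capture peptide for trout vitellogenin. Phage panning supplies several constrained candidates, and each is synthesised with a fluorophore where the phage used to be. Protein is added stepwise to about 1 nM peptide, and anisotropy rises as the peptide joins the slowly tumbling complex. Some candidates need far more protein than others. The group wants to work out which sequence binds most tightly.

Begin with the source of the signal. Only dye-bearing molecules are seen, so, at constant brightness, anisotropy changes linearly with their bound fraction f. With total protein R and total conjugate L, one-to-one binding gives Kd = (R − fL)(1 − f)/f. Solving yields f = [S − √(S² − 4RL)]/(2L), where S = R + L + Kd.

This Kd belongs to the conjugate. If labelling changes the binding free energy per molecule by ΔΔG, then Kd(conjugate) = Kd(unlabelled) × exp(ΔΔG/kT), where kT is the thermal energy. One curve, however precise, fixes only that product.

Selection does not set the second factor to one, because it tested a protein fusion, possibly aided by multivalency, and never tested the dye. The factor can exceed a hundred, though sparse evidence leaves its usual size unknown.

Another measurement is therefore necessary. Labelling the opposite terminus tests whether the factor depends on position. Measuring unlabelled peptide by surface plasmon resonance removes it altogether. Rank the candidates on that unlabelled value, and eliminate none because a single conjugate looks weak.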